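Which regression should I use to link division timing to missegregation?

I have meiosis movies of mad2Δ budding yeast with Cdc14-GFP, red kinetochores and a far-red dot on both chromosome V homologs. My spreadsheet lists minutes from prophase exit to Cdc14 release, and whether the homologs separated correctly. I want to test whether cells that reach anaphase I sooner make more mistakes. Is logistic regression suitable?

Best answer: Yes, but fix the predictor first. Without Mad2 or Mad1, Cdc14 often leaves the nucleolus before kinetochores split at metaphase I, so your endpoint may precede anaphase. Your interval also blends delayed metaphase entry with shortened metaphase.

Film again with Rec8-GFP in place of Cdc14-GFP, calling anaphase at the first frame where most Rec8 abruptly and lastingly disappears. Fit logit(probability of error) = a + bX + cY, where X runs from kinetochore reclustering to splitting and Y from splitting to Rec8 loss. Simply discarding early-releasing cells would selectively remove the affected ones.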